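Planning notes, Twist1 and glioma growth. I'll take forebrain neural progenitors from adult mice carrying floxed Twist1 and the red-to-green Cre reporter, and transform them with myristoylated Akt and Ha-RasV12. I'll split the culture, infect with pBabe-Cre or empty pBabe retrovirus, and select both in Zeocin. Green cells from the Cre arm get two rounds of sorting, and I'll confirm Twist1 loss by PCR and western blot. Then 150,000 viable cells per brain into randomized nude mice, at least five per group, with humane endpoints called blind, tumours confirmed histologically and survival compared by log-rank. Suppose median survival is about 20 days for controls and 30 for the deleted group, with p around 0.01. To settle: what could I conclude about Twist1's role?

My arms differ in more than Twist1, because only one expresses Cre, and the retrovirus keeps it on indefinitely. Sustained Cre can damage DNA at cryptic lox-like sites, slowing proliferation and causing chromosomal abnormalities. Empty vector doesn't control for that, and PCR and blotting only confirm deletion.

Could it account for ten days? Roughly, I'd need net growth to fall by a third, which is within reach of Cre toxicity. Selection may favour tolerant cells, so the real cost could be smaller, but I can't assume that.

Only the Cre arm gets sorted, too. With an assumed doubling time of two to three days, sorting stress would have to cut engraftment roughly ten- to thirtyfold. That's unlikely in recovered, viable cells, although I should sort red controls alongside.

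I could therefore conclude that Cre-treated, Twist1-deleted cells kill mice more slowly, but not yet that Twist1 loss is responsible. I'd add identically transformed, Twist1 wild-type reporter cells with and without Cre, or restore Twist1 in the deleted cells. If Cre alone causes little delay, or rescue returns survival to about 20 days, I can say Twist1 promotes tumour growth in this Akt/Ras model, though tumours still form without it.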